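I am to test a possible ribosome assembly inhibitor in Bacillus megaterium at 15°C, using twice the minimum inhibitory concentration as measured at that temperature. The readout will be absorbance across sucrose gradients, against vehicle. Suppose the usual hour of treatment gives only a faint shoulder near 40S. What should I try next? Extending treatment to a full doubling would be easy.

The obvious worry is that the drug loses potency in the cold, but the dose is set at the working temperature. What bothers me more is judging success by signal at one location. Different things can settle together, and their sum gets attributed to the one being sought. On nonreducing leaf blots, a band near 50 kDa can resemble a complex of the target while probably being background on abundant Rubisco, for reasons unknown.

Waiting longer might similarly enlarge my shoulder with something new. E. coli kept in vancomycin for a doubling at 15°C can develop a 40S particle, perhaps from lysis. The evidence is slight and may not transfer to my organism, but I could end up crediting injury to an assembly block.

Since even a cell-wall drug can put a peak there, I'll try greater sensitivity first. I'll add [14C]-uridine with the compound and sample at 1%, 15% and 100% of a doubling, with vehicle, chloramphenicol and vancomycin at each point. If turbidity falls or vancomycin gives a peak, I'll use earlier samples. To count as precursor, the shoulder must appear early, hold unprocessed 23S rRNA and assembly factors, and mature after washout.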